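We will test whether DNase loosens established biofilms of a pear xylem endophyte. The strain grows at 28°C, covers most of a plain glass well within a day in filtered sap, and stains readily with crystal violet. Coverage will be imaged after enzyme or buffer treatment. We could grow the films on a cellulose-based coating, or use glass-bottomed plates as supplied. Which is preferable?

Growing an organism on something other than its native substrate can suppress attachment and leave too little film to study. With xylem bacteria in sap this can happen on bare glass, probably because the vessel wall's cellulose is absent, and a carboxymethyl cellulose–dopamine layer can help. That difficulty, however, belongs to strains that attach poorly under those conditions. Yours already covers most of the glass, and does so in sap itself, so there is ample biofilm from which to detect a loss.

Use the plates as supplied. Grow the films for a day, apply enzyme or buffer, stain with 1% crystal violet for 25 minutes, and wash three times. Compare coverage across at least ten fields per condition, and repeat with independent cultures.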